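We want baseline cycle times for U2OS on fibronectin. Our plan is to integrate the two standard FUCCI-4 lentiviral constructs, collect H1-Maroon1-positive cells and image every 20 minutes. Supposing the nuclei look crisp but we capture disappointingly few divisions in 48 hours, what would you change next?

**Best answer.** Look at what your label touches. A probe contacting active machinery can inhibit it while delivering beautiful data. Clean pipette recordings in brain slices can undercount neuronal connections, possibly because escaping ATP and GTP dampen transmission beforehand.

Your contact is between added histone and chromatin. Stable H1-Maroon1 can impair U2OS proliferation, though support is thin and the reason unproven, so simply filming longer risks an inflated baseline.

Remake the line, cutting H1-Maroon1 out with EcoRI before packaging. Check the map first and sequence the religated junction. Cdt1, SLBP and Geminin are enough for G1, S and G2. Add separate resistance markers, select, and sort cycling cells, leaving out those brightest for both Cdt1 and SLBP, which are often quiescent or senescent. Compare growth with untransduced U2OS before filming.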